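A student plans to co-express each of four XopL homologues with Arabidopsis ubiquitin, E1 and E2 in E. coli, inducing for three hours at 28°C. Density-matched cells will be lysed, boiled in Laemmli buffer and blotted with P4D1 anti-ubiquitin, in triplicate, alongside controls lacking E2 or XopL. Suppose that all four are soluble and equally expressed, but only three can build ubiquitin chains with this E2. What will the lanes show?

The first question is whether supplies and time are sufficient. Induced ubiquitin should reach roughly tens of micromolar or more, with the enzymes plausibly in the micromolar range, while living cells continually replenish ATP at millimolar levels. Even one transfer per minute per ligase would process much of the ubiquitin within three hours. E. coli has no ubiquitin-directed proteasome and little deubiquitinating activity, so products should accumulate. Ubiquitin may become limiting, which would make the three active homologues look more alike than their rates warrant, but would not make the inactive one look positive.

The competing signal comes from E1 and E2 alone. Their ubiquitin thioesters are cleaved by boiling in reducing Laemmli buffer, although some stable E2 self-ubiquitination or short free chains may remain. These usually give a few discrete bands, far weaker at high mass than ligase-driven products, and the control lacking XopL measures them directly. P4D1 recognises both free and conjugated ubiquitin, including the highly conserved plant protein.

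The three competent homologues should therefore give strong ladders or smears extending to high molecular weight. These may include free chains as well as modified XopL, so signal can appear below the ligase's own mass, and the free ubiquitin band near 8.5 kDa may weaken. The fourth should resemble the control lacking XopL, with free ubiquitin and perhaps a few faint conjugates, possibly including a monoubiquitinated species, but no strong smear. Lanes lacking E2 should show mainly free ubiquitin. The blot should distinguish the three from the one clearly, without reliably ranking their activities.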